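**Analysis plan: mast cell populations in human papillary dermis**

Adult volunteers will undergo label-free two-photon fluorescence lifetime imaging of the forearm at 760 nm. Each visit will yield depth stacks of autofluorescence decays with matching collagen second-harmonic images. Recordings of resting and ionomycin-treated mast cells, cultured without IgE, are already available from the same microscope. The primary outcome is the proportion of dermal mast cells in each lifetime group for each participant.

The natural first move is to take settings from the cultures and analyze the clearest cells in each stack. This would probably undercount long-lifetime cells. Although they are somewhat brighter in unsensitized culture, they are about 2.5 to 2.7 times dimmer than short-lifetime cells in living dermis. We will therefore base both exposure and detection on them.

First, we will search around capillary loops at depths of 80–120 µm for granular cells about 10 µm in diameter. Operators will deliberately examine collagen gaps for faint, round candidates.

Second, we will fit each decay with two exponentials and compute τm = (a1τ1 + a2τ2)/(a1 + a2), where a denotes amplitude and τ lifetime. Provisional groups will lie below 800 ps and above 1,000 ps. We will review these limits against our distribution, since the long group can average slightly under 1,000 ps in allergic skin. Morphology will help exclude elastin, near 1,600 ps, and dendritic cells and macrophages, although some misclassification will remain.

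Third, and most importantly, a pilot will measure both groups at matched depths and one safe power. Final exposure will equal pilot time × required photons / pilot photons, using binned counts from the dim group. We expect it to need almost three times the bright group's exposure or binned area. The threshold will be set to retain these cells. Any power change will require recalibration, because signal scales with power squared.

Fourth, we will reacquire a subset of fields with longer exposure and a reduced threshold. If the long-lifetime proportion rises, we will adopt the more sensitive settings and repeat the check.

The expected ratio comes from a single instrument, so we will report our own and check it separately in darker skin. Results will describe lifetime groups, whose link to activation remains unconfirmed in tissue.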